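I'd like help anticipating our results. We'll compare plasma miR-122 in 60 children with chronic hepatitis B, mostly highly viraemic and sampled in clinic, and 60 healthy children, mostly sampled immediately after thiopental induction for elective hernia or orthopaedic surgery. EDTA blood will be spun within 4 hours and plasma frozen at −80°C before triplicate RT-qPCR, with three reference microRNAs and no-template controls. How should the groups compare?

The obvious expectation is that plasma miR-122 will be much higher in the children with hepatitis B. It is the dominant microRNA in hepatocytes and is scarce in healthy plasma. Infected livers release it through cell injury and through secretion in vesicles and particles associated with viral surface antigen, so highly viraemic children can have high levels even when their ALT is near normal.

The one thing that might undo this is that most controls will have received thiopental, while the patients will not. To erase or manufacture the difference, the drug would have to move control miR-122, or all three references together, by many-fold before the blood is drawn. Sampling immediately after induction leaves only minutes. That is too short for altered transcription or drug-related liver injury to change plasma levels appreciably, and the blood is taken before any surgical tissue damage. Induction can alter liver blood flow and dilute the plasma slightly, but these effects are small over that interval, and dilution affects the target and references alike, so it cancels on normalisation. Even a generous twofold shift in the baseline would be only one PCR cycle, against an expected separation of several cycles. Both groups also share the same tubes, processing window and storage.

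The straightforward expectation holds. Patients should have markedly higher normalised miR-122, roughly tens to hundreds of times the control level, which corresponds to a ΔCq roughly four to eight cycles lower. The exact size will depend on your cohort and references. Expect a wide spread among patients, with the highest values generally in those with the most viral DNA and surface antigen, and any overlap with controls mainly among the few with low viraemia. With 60 children per group, the difference should be unmistakable.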